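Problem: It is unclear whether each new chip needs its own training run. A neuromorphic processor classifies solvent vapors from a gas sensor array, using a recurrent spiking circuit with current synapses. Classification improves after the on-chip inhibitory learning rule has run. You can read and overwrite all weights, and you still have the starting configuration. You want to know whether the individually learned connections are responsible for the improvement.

Most people first permute the stored weights and see whether accuracy drops. A drop is inconclusive. Learning fits inhibition to each neuron's drive, and reassigning those values can destabilize the circuit. Accuracy below the untrained level is a warning of this damage.

The fix is to test a circuit that has never learned but has the same final balance. Calculate g, the mean inhibitory charge per spike divided by the mean excitatory charge per spike, for the starting and trained configurations. Load random weights from the starting distribution, since sampling the learned values would amount to another permutation. Scale inhibition by g_trained/g_initial, switch learning off, and replay the same sensor recordings. If firing rates, irregularity or synchrony differ from the trained chip's, tune g using those statistics.

Fit a new classifier for each configuration and score unseen recordings over several seeds. The share of the gain left unexplained is (trained − matched) / (trained − initial). If it is close to zero, setting the inhibitory strength is enough for these vapors. Check again before moving to harder mixtures.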